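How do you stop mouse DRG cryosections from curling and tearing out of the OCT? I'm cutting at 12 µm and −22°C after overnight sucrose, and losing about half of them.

Tissue tearing out usually means it hasn't bonded to the OCT, most often because of a film of sucrose around the ganglion. Curling suggests that the block is also a little cold or the anti-roll plate is off. Try cutting blank OCT first: if that curls too, start with steps 3 and 4.

1. Make sure the ganglia have sunk in 30% sucrose, trim the roots and wick off all surface liquid.
2. Soak them in equal parts 30% sucrose and OCT for an hour or two, then in pure OCT for 30 minutes. Embed in fresh OCT without bubbles, leaving a 2 to 3 mm margin, and freeze on dry ice.
3. Let the block equilibrate in the cryostat for 30 minutes and cut at −18 to −20°C. Go slightly colder if sections start to compress.
4. Use a fresh blade, set the anti-roll plate just beyond its edge and cut slowly and evenly. Alternatively, guide the leading edge with a chilled brush.
5. Collect on room temperature Superfrost Plus slides and dry for an hour so that the sections survive staining.

For your existing blocks, warm the face briefly with a gloved thumb and try 14 to 16 µm. If the ganglia still drop out, thaw them, rinse in 30% sucrose and re-embed as above.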